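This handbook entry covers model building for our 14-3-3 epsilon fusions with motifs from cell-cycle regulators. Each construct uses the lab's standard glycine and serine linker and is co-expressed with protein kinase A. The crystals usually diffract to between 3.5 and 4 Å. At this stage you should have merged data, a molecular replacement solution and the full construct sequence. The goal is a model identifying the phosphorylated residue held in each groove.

Do not simply copy a known peptide. A linker serine preceding the motif's arginines can apparently be phosphorylated and bind backwards, although the evidence is slight.

1. List tail serines and threonines with arginines two or three positions away on either side, because reversed sites are easily overlooked.
2. Calculate maps without peptide to avoid bias. Isolated peaks may be sulfate.
3. Find all nearby conserved C-terminal tryptophans, including symmetry mates, because tails often bind neighbors.
4. Measure alpha carbon distances to the bound residue. Since n positions span at most about 3.5 × n Å, long distances exclude early sites. Short distances exclude nothing.
5. Trace the tether and count its residues. This matters most, because a continuous path too short for the intended site points to the linker.
6. Refine feasible candidates identically in both directions, comparing omit density and geometry. Treat grooves separately, since occupants can differ.
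7. Locate phosphates by mass spectrometry. Because modification does not prove binding, also replace linker serines with alanine and compare density. Keep serine and threonine out of new linkers.
8. If candidates tie, model only backbone and phosphate, and report the ambiguity.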